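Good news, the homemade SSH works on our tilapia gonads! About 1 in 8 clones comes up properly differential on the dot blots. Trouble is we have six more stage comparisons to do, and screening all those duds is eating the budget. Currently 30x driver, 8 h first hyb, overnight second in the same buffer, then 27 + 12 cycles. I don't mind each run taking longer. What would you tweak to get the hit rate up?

I'd lengthen the first hybridization, raise PEG for the second, and cut the PCR cycles. A longer first hyb subtracts better but leaves few single strands, so they need extra PEG to find their partners. Lengthening it alone can leave you with no library.

1. Try first hybs of 24 and 45 hours under oil in 5% PEG 8000, alongside your usual 8. Keep the driver at 30x, since more can cost you modest differences.
2. Add freshly denatured driver when pooling, without melting the testers, and raise PEG to 15% (2.5 µl of 55% stock per 10 µl at 5%). Hybridize for 24 to 48 hours. If you can't raise PEG, keep the first hyb at 8 hours.
3. Try 23, 25 and 27 primary cycles, then 8, 10 and 12 nested, taking the fewest that give a smear, as heavy cycling brings up background. Pool several primary reactions to dilute chance products.
4. If the rate stays low, add mirror orientation selection. Remove one adaptor from the nested product (XmaI for the standard design), melt, reanneal, fill in and amplify with the remaining adaptor's primer. This favours fragments present in both orientations, as real targets usually are, and also works on your existing product.

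The best timing depends on your material, and modest differences will probably gain less. Pilot this with and without extra PEG on the comparison you've already done, checking housekeeping depletion and two confirmed positives by qPCR before blotting 48 clones. For stages containing oocytes, spiking the driver with recurring duds, such as zona pellucida fragments, can also help.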